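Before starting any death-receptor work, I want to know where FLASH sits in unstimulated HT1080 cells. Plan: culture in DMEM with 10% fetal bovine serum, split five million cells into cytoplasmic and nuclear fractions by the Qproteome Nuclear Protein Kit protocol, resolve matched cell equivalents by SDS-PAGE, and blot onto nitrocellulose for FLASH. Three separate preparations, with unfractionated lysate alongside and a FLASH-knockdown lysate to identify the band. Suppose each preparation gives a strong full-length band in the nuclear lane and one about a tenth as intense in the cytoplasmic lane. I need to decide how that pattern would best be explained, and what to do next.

I picture a FLASH molecule during harvest. Its cell is detached, chilled, swollen in hypotonic buffer and opened with detergent. Cold largely stops active transport, and nothing here deliberately engages death receptors, so wholesale relocation is unlikely. Inventing a tenfold nuclear excess would require most of the protein to move or pellet artificially, and FLASH's established association with histone locus bodies makes a true nuclear location much more plausible.

The weak band is more vulnerable. During swelling and spinning, some nuclei break or leak, and the few percent of cells in mitosis have no nuclear envelope anyway. With matched cell equivalents, the cytoplasmic share is only about 9%, which these routes could readily supply. The knockdown establishes that the band is FLASH, but cannot show where it was before lysis.

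I would conclude that FLASH is predominantly nuclear, roughly 90% of the recovered signal, with the remainder compatible with carryover or a small cytoplasmic pool. Next I would probe the fractions for tubulin, lamin and a soluble nuclear protein, and check that they sum to the unfractionated lysate. Immunofluorescence on directly fixed cells, with the knockdown control and NPAT co-staining, should confirm nuclear foci and provide my baseline for stimulation.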